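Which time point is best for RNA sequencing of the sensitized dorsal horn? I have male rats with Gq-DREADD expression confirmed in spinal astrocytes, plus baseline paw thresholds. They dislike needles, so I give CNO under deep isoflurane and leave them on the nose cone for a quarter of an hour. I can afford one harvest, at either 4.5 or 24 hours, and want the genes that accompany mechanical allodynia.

Either harvest could miss allodynia altogether. Astrocyte activation appears to strengthen nociceptive synapses when touch and movement accompany its first minutes, and to weaken them otherwise. After your nose-cone period, expect roughly baseline thresholds at both times.

Habituate the rats to restraint, inject intraperitoneally while they are awake, and let them roam immediately, watching for at least 15 minutes. Evidence is limited, so first confirm that their thresholds fall relative to CNO-treated control-vector rats. Then harvest at whichever time shows the clearer drop.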